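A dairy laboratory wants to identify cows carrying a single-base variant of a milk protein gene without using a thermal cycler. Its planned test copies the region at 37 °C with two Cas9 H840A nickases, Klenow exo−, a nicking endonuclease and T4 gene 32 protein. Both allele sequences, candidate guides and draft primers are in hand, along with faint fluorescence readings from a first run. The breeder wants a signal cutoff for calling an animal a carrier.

Readings like these begin when each nickase frees a flap of non-target strand, a primer anneals, and Klenow copies toward the other site. Cas9 apparently remains bound there and halts it. The new strand thus lacks the second flap's sequence, and the second primer can grip it only by its 3′ overhang, the portion lying between the Cas9 sites. Gene 32 protein weakens that grip. A faint reading may therefore mean that copying stayed linear, even in a carrier. Settle the design before choosing a cutoff.

1. Select guides on opposite strands, 100–250 bp apart, with outward-facing PAMs. Put the variant at a required PAM base or the protospacer base adjoining the PAM. Positions two to five bases away discriminate poorly.
2. Start each primer with a 5′ tail containing the nicking site.
3. Add the complement of the flap from protospacer position 16 to position 1, the farthest from the PAM. A melting temperature (Tm) of 40–56 °C is adequate here.
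4. Most importantly, continue into the flanking duplex until the overhang alone has a nearest-neighbor Tm above 50 °C, usually after 15–25 bases. Including the flap segment can inflate this figure by tens of degrees.
5. Draw each first-round strand ending at the opposite protospacer's inner edge, and confirm that the other primer's pairing still passes.
6. Preincubate DNA with guide-loaded Cas9 for 15 minutes. Amplify for 90 minutes with 50 nM of each primer and 8 µM gene 32 protein, four times the usual 2 µM because the DNA is genomic.
7. Detect with probes against the amplicon's middle, since primer dimers increase at low input. Omitting Cas9 should abolish specific product.

Then set the cutoff using known carriers and noncarriers. The roadblock is inferred and the threshold empirical, so test several overhang lengths if the enzymes or temperature change.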